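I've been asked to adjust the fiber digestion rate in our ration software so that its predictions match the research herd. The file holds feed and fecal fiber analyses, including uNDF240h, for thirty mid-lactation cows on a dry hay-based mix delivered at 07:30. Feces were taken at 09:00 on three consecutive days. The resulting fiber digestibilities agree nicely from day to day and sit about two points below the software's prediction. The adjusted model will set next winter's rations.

Before touching the rate, I need to know whether my target represents a whole day. These samples were all taken 1.5 hours after feeding. On this kind of ration, fecal uNDF240h is generally at its low during the first four hours and near its high around hour 12, and calculated digestibility follows it. Agreement across days doesn't reassure me, since each day sampled the same trough.

A bias of one to three points could account for my entire gap. If I slowed digestion to fit, I could undervalue the hay all winter. I can't just add two points back, either, because that range is only a rough guide.

I'll label the existing values as probably low and request three days of samples at 15:30, eight hours after delivery. Averaging 19:30 and the following 07:30 would also serve. Then I'll recompute 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal fiber / diet fiber)], using neutral detergent fiber on a dry basis.

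The timing evidence is modest, so I want round-the-clock composites from several cows as confirmation. I'll refit only if the gap survives.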